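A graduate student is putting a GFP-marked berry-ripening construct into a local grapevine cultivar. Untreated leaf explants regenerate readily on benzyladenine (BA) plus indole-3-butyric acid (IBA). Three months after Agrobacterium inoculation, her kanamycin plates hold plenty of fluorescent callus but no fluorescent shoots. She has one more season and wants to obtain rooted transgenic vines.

How well untreated tissue regenerates can say little about how infected cells will respond under selection.

**1. What should she change first, and why?**

She should change the auxin and test it on inoculated, selected explants. Persistent fluorescence argues against poor infection, and extra IBA may do nothing where indole-3-acetic acid (IAA) permits shoots. The mechanism is unknown.

Keeping her basal medium and explant type, she should combine 1.5, 2.0, 2.5 and 3.0 mg/L BA with each auxin at every 0.1 mg/L from 0.1 to 0.5, because the useful window may be narrow. If material is short, she should prioritize 2.5 mg/L BA with 0.4 mg/L IAA, nearby doses and a small control on her old recipe.

**2. How should she run the cultures?**

Each group must keep its own hormone combination from preculture through shoot formation. About 3/p explants give a 95% chance of any success at rate p, meaning 150 per treatment at 2%. These should span four or more plates and separate infection batches.

She can begin at OD600 0.8 with 72 hours of co-cultivation, adjusting for durable fluorescence and little necrosis. After a timentin wash, explants go onto 150 mg/L timentin and 50 mg/L kanamycin, with fortnightly transfers. Selection must suppress uninoculated controls.

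She can induce buds with two dark weeks and about four light weeks. Stunted buds stay attached for roughly five further weeks in darkness to elongate, before rooting under selection with 0.05 mg/L naphthaleneacetic acid.

**3. How should she judge the outcome?**

Media are ranked by independent GFP-positive shoots per inoculated explant. Plants are reported separately, after transgene PCR, a negative vir PCR and Southern blotting. Most shoots may never become plants, so about 2% recovery is the most she should expect. The doses rest on scant evidence from one cultivar, with IAA's advantage firmer than its optimum, so she should retest her best treatments.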